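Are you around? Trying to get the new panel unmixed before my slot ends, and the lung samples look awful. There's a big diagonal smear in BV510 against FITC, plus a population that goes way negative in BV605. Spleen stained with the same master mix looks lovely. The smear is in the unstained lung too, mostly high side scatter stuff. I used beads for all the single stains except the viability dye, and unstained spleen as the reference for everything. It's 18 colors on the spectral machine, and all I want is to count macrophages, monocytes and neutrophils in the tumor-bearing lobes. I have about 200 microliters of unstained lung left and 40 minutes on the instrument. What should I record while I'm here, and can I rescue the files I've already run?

Record the unstained lung now, and yes, your files are very likely rescuable. This looks like autofluorescence from alveolar macrophages and perhaps eosinophils. Spleen lacks that signature, so the unmixing pushes it into BV510 and FITC and drives BV605 negative.

While you have the instrument:

- Keep the fluorescence gains identical to your earlier runs, and don't stain any of the remaining lung.
- Check briefly that the high side scatter cells are on scale and no detectors are saturated. Saturated events can't be rescued, so those samples would need rerunning at lower gain with matching controls.
- Filter if it's clumpy, then record most of the tube at low to medium speed with no restrictive gate. Aim for at least 100,000 cells, including several thousand bright ones. Ideally it's tumor-bearing lung, fixed the same way as your samples.
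- Export the raw files and controls as well as the unmixed files.

The rest can be done at a desk. Assign unstained lung as the unstained control for the lung samples and unmix again with autofluorescence extraction. If the smear persists, gate the distinct bright populations in the raw violet and blue channels and add each as its own autofluorescence signature. Two or three usually suffice, and near duplicates just add spread. Keep each single stain paired with its matching negative, beads with beads and viability cells with the same cells unstained.

You've fixed it when unstained lung sits around zero in all three channels. If only stained lung still skews, suspect the BV605 bead reference or a neighboring dye, and remake that control on cells.

If it never fully cleans up, you can probably still count, provided your key markers avoid those channels. Within live CD45 cells, take Ly6G-positive neutrophils first, then CD64-positive macrophages, using Siglec-F and CD11c for the alveolar ones, then CD11b-positive, Ly6C-high monocytes. Don't gate out the smear, and check that your viability gate keeps it, because it contains your macrophages.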